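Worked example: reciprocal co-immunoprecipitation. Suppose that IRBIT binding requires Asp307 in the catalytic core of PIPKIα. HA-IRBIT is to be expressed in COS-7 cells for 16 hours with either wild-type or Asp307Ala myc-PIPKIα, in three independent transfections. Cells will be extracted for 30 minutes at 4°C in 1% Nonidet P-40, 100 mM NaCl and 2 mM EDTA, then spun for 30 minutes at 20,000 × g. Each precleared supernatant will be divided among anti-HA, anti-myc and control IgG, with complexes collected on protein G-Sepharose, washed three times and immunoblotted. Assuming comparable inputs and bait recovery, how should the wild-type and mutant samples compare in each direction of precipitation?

Each antibody captures its tagged bait, together with any partner that stays bound through extraction and washing. Nonidet P-40 with 100 mM NaCl at 4°C is mild enough to preserve many protein complexes. Wild-type kinase bound to IRBIT can therefore be recovered through either tag. If binding requires Asp307, the alanine mutant will not form that complex, whichever protein serves as bait.

Overexpressed PIPKIα reorganises actin through its product, PI(4,5)P2, and a catalytic-core mutant may not do so equally. Could that difference determine what precipitates? It would have to either remove one protein from the soluble extract or trap the two together on cytoskeletal fragments. Comparable inputs and bait recovery exclude the first. The second is unlikely after cold detergent extraction, a 30-minute spin that removes large cytoskeletal networks, preclearing and three washes, and general carry-over would also appear with control IgG. Altered cell architecture therefore gives no good reason to expect a different pattern.

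Because each supernatant is divided three ways, both directions and the control draw on the same starting material. The two directions need not give equally strong partner bands, since the antibodies differ in efficiency and one protein may be in excess. The useful comparison is wild type against mutant within each direction, across the three transfections.

Anti-HA should recover similar amounts of HA-IRBIT from both samples, with a clear myc-PIPKIα band for wild type and little or none for Asp307Ala. Anti-myc should recover similar amounts of the two kinases, with HA-IRBIT clearly accompanying only the wild type. Control IgG should bring down essentially neither protein. Thus the wild-type kinase co-precipitates with IRBIT in both directions, and the mutant falls to about background in both.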